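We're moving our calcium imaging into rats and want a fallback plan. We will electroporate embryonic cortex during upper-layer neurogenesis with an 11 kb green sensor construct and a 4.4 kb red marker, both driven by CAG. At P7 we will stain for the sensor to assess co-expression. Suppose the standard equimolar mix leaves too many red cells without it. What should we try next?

**Best answer:** People usually blame promoters that prefer different cell types, but yours are identical.

What does differ is the length of two molecules that must cross the same tissue during the same brief pulses. Obstacles slow long chains more than short ones, so a well-mixed solution at the source can become a one-component solution at the leading edge. Adding more of the slow component doesn't speed it up.

This is the likely explanation for a pattern in mouse cortex, where the larger plasmid favours later-born, superficial neurons and the smaller also labels earlier-born, deeper ones. Loss by dilution would put the larger one at the bottom. Rat cortex is also built inside out, with older cells moving away from the ventricle, so I would suspect the same bias, though it needs checking in your species. If it is present, you could spend litters adjusting ratios while still missing the older neurons.

First find out where the red-only cells lie. Measure each soma's distance from the pia and compare red-only with double-positive cells within each animal. Sorting by mobility predicts an overlapping but deeper red-only band, although the mouse offset of roughly 30–40 µm may not carry over.

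If you see that, you have the staggered labelling that mismatched plasmids give, and the next step is to match them. Lengthen the marker to about 11 kb, confirm on an uncut gel that both stocks are similarly supercoiled, and use equal masses totalling no more than about 4 µg/µL. If mobility was responsible, the deep red-only fringe should largely disappear.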